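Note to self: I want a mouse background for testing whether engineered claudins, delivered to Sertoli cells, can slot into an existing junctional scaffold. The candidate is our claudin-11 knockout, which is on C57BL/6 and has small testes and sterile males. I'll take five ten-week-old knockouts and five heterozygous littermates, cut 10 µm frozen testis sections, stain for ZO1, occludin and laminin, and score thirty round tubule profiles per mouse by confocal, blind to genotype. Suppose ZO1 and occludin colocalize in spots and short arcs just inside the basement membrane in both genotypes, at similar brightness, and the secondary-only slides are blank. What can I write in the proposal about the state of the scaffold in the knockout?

The proposal needs something for a delivered claudin to join, so consider what these spots and arcs can show. Sertoli junctions form belts around cells a few tens of micrometres across. A 10 µm cross-section catches only pieces of those belts, so a continuous network appears as spots and short arcs. Disconnected patches would look much the same.

The finer scale is no more decisive. A junctional strand is about ten nanometres thick, whereas the confocal merges signals within roughly 250 nanometres sideways and more in depth. ZO1 can be held at adherens and gap junctions and can bind occludin, so the two could overlap without any strands. Since claudin-11 is a principal strand builder here, that is a serious possibility.

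Similar brightness adds less than it seems to. If germ cell loss has narrowed the knockout tubules by a third, the same junctional material would be packed at least one and a half times as densely around the circumference, potentially disguising a loss. A thinner epithelium also leaves more of everything near the basement membrane.

The ordinary technical worries are smaller. Blank secondary-only slides argue against autofluorescence and secondary binding, ten weeks is well past normal barrier formation, and heterozygotes are a reasonable reference. Blind scoring of five mice per group should reveal gross mislocalization. More profiles would not help, because each has the same geometric limitation.

I would write, "ZO1 and occludin remain colocalized at discrete basal sites in knockout tubules, providing candidate docking sites for engineered claudins; whether these form a continuous scaffold is unknown." Before committing to this background, make one check by staining whole-mount tubules from both genotypes and viewing the basal surface face on, to see whether the signal encircles each Sertoli cell. Closed belts would support a continuous scaffold, though not strands or a seal. I am confident in the narrow wording, but the sections alone would not justify calling the scaffold intact.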